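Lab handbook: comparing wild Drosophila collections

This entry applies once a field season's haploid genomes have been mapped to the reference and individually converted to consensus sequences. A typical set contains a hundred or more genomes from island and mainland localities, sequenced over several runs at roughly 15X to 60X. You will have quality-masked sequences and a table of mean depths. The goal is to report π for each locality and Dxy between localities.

1. Leave incompletely called sites in. Requiring near-universal calls can conceal depth bias by stripping most variation and retaining reference-like sequence.

2. Graph depth against distance to the reference and to a panel equally related to all localities, because shallow genomes appear artificially similar.

3. Retain genomes beyond the start of the plateau, where depth matters least.

4. Average pairwise differences per jointly called site, counting invariant sites, so one genome's gaps cost other pairs nothing.

5. For localities lacking two deep genomes, express π relative to equally shallow genomes from one well-sampled locality, so the biases roughly cancel.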